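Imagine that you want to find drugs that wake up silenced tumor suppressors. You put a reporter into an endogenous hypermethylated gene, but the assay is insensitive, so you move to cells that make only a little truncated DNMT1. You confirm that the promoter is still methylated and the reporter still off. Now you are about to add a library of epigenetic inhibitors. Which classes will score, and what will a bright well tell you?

You will all name DNMT1 inhibitors, and they should indeed be strongest. But put EZH2, EED and class I HDAC inhibitors on your list too, at around tenfold or more. If you reason from ordinary cells, you may guess an order of magnitude too low.

Think of DNMT1 as having two jobs. It copies methylation, and it helps bring repressive enzymes to chromatin. Your methylation check examined only the first. The working hypothesis is that the truncated protein falls short at the second, leaving the gene easy to activate with its methyl groups still attached.

So a bright well reports expression, and you need bisulfite sequencing before you claim demethylation. Before screening, titrate each inhibitor class alone for three days in both the mutant and its parent, dividing by each line's own vehicle reading. Expect much smaller responses to histone-directed drugs in the parent. The same goes for cells low in UHRF1, which makes them a useful counterscreen. Do run that calibration, because our knowledge comes from just one allele in one cell background.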